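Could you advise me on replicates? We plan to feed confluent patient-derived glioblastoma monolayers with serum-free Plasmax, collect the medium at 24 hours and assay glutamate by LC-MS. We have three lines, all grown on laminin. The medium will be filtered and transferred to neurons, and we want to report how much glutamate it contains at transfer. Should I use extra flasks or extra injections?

Before counting flasks, I considered the day that passes with no sample. A final reading misleads when it's used to describe a process that finished much earlier. Cells like yours can remove the medium's roughly 100 µM glutamate in about three hours, so spent medium may say little about their uptake rate or exposure. Labs differ on this, and anyone wanting those quantities should check the first hours.

Your question, though, is what the neurons receive, and they receive the very medium you assay. Its concentration is the right number, whether it was reached in three hours or in twenty-three.

So keep the 24-hour collection, and put your effort into independent cultures, since repeat injections capture only analytical variation. Start with three separately prepared batches per line, assay each after filtering, and report anything undetectable as below your detection limit.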